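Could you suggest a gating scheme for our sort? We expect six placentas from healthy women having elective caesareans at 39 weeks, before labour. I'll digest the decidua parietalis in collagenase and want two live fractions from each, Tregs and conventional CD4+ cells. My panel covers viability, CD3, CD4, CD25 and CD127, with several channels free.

Give one free channel to CD26. Begin with CD25-high CD26-low for Tregs and CD25-low/intermediate for conventional cells. Some Tregs in this preparation express CD127, so a blood-style CD127-low gate throws out any above its line.

Findings vary from lab to lab, so surface-stain part of your first digest, fix it, and add FOXP3 and Helios. Using one CD25-high cutoff, ask how pure each Treg gate is for double-positive cells, and what fraction of all double-positive CD4+ cells it recovers. Choose on both counts, then keep that gate across donors.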